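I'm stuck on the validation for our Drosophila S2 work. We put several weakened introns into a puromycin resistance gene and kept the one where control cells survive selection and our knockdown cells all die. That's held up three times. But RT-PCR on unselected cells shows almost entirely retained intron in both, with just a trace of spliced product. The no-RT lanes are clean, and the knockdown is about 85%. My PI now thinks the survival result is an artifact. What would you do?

I wouldn't discard the survival result. By choosing the intron with all-or-none survival, you probably chose one that makes barely enough resistance enzyme in controls. A drop from 3% to 1% spliced could kill the cells, yet both would look like a trace by endpoint PCR.

I'd run RT-qPCR with a primer spanning the exon junction, normalized to total reporter transcript, on three biological replicates. Keep using unselected cells, since selection enriches for high expressers. Make a standard curve by diluting spliced template into unspliced, include unspliced alone to check for mispriming, and sequence the product.

Your PI's concern does deserve one direct test, because the knockdown could make cells sick or more sensitive to puromycin. Repeat it with an intronless resistance gene across roughly 0 to 10 µg/mL, ideally at low expression so that excess enzyme doesn't mask sensitization. Add a second, nonoverlapping dsRNA or an RNAi-resistant rescue to exclude off-target effects.

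If spliced RNA falls and intronless resistance holds, you have your validation. If intronless resistance falls too, survival alone can't support a splicing claim. If neither changes, look at export or translation of the spliced message.

For the figure, go back to your other weakened introns. One that splices around 30 to 50% in controls should show a shift much more clearly, even if it was useless for selection.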